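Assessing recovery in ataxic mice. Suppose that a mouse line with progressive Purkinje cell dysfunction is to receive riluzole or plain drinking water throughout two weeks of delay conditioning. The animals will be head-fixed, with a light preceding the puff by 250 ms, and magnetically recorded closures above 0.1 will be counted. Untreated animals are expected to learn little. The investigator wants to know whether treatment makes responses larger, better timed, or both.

Size and timing are customarily analyzed apart, but unequal learning calls for examining them together. In this preparation, detected responses begin training without a preferred latency and become clearly timed. Fewer, smaller responses nevertheless need not be mistimed. Unsystematic observation suggests that random movements also cross the threshold, and these may make untreated animals seem poorly timed.

A serviceable approach is to plot amplitude against latency, then regress onset and peak latency on treatment with and without trial amplitude. Large responses of similar size should bear out the adjusted result.

Because adjustment could also mask a deficit in immature learned responses, false detections must be estimated. Apply identical detection rules to stimulus-free periods that have not been preselected for stillness, and divide their detection rate by the cued rate. Where this share is high, a stricter threshold is worth trying, although its value remains undemonstrated. It must remove uncued detections and spare enough responses for comparison.

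Retain the unadjusted result if the fits concur or false detections are uncommon. Present the adjusted result first, beside the unadjusted, if untreated animals have the greater false share and adjustment narrows the gap.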